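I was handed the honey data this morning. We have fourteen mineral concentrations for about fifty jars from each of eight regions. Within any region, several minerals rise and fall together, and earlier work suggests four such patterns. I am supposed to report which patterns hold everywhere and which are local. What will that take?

My first instinct is one PCA per region, requiring Tucker congruence of .95. But each fit absorbs its own noise, so identical patterns often fail, even after maximal congruence rotation. Getting .89 would settle little.

I'll standardize within regions and fit everything jointly, forcing s of the four components to have identical loadings and leaving the rest regional. For s from 0 to 4, I'll plot 1 − residual SS/total SS, where SS means sum of squares. Components I can constrain almost for free, before the curve drops, are my shared candidates.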